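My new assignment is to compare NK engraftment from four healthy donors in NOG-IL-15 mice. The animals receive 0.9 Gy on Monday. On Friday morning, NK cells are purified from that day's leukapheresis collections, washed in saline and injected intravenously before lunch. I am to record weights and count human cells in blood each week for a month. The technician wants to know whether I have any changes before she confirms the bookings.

Human NK cells, irradiated IL-15 mice and several donors together remind me of the acute weight loss that can follow transfer. That problem arises when cells come straight out of feeder and cytokine expansion and arrive activated. For such cultures, I would wash the cells and withhold all cytokines for the last two to four days. Even then I would pilot it, because the evidence is slight and labs differ in their results.

Our cells, however, go from donor to mouse in one morning. They never meet feeders or added cytokines, so there is no culture-driven activation to subside. Holding them for two days without cytokines would only risk losing viable cells.

The conditioning is already suitably light for this strain, at 0.9 Gy four days ahead. I will tell the technician to confirm the bookings as they stand. We will inject equal viable doses, weigh before irradiation, at injection and daily as a routine check on tolerability, and compare donors by weekly counts of human CD45-positive, CD56-positive blood cells.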